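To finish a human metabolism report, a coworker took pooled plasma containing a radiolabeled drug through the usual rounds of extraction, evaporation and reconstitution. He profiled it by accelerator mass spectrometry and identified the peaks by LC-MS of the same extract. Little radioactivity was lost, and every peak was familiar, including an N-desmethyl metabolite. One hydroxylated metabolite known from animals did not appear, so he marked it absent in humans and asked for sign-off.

Before anyone signs, he needs to analyze plasma that has barely been handled. That means thawing untouched aliquots spanning the profiled times, doing one cold protein precipitation with no drying, and injecting promptly on high-resolution LC-MS next to the processed extract. He should search at 15.995 Da above parent and 14.016 Da below it, verify retention and fragmentation, and compare each signal relative to parent between preparations.

His existing checks cannot settle the matter. A hydroxylated metabolite may break down to the N-desmethyl compound during a long preparation. The label is still recovered, the product looks normal, and LC-MS of that extract sees the same altered mixture.

A metabolite seen only with minimal handling belongs on the list as circulating but unquantified, with the desmethyl value flagged as a possible sum. The evidence for this loss rests on one drug, so he should test conversion himself by spiking the metabolite into blank plasma and running both preparations. For now, his data show only that it was undetected in processed extracts.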